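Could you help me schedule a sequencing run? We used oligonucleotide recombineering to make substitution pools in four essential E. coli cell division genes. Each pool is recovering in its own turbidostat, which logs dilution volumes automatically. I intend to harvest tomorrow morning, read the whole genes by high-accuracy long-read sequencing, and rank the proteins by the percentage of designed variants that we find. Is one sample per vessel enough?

Keep the turbidostats running for about 15 generations beyond recovery, sampling at 0, 5, 10 and 15. Broken variants wash out at different rates for different genes, so tomorrow's harvest could inflate your percentages unequally, however accurate the reads. At constant density, generations equal vessel volumes replaced divided by ln 2. At similar depth per variant, plot each pool's fraction of edits below about ten reads. Rank the proteins at one time when all four curves have levelled off. Fifteen is not established for your genes, so run longer if any curve still rises.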